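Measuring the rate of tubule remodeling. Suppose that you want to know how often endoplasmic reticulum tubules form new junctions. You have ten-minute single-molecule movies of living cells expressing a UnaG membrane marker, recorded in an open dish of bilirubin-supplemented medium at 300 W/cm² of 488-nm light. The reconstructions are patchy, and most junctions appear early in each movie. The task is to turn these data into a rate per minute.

A trustworthy rate requires new recordings. In aerated medium, bilirubin photo-oxidizes so quickly that many molecules escape detection, leaving false gaps in tubules. Prolonged intense light also arrests cellular movement, so the calculated rate may reflect injury.

An oxygen scavenger combined with bilirubin addresses both problems. Dark UnaG still recovers by binding fresh ligand, while each emission lasts roughly five times longer and delivers more photons. Cells are also protected, probably because fewer reactive oxygen species form.

Prepare phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8, which counters acidification. Immediately before use, supplement it with glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3 µM). Record in a generous volume for at most 15 minutes, then restore growth medium.

Divide new junctions by elapsed time, comparing early and late intervals. Localization counts normally settle at about half, which can mimic tubule loss. Survival evidence is limited to one cell line and does not establish normal remodeling, so compare movement with dimly illuminated cells in ordinary medium.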